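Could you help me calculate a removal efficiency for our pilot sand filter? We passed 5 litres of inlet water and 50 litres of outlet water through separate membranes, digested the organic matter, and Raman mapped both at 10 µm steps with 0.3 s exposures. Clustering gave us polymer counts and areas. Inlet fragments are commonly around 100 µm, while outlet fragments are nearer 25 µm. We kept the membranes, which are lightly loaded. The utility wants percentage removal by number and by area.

Rebuild the totals first. Rapid maps tend to drop faint edge spectra and sometimes whole fragments, understating area especially. Your smaller outlet fragments have proportionally more edge, so the losses may not cancel and removal could look too good.

1. Clamp each membrane flat and take darkfield images, with over 50 pixels per smallest target.
2. After slight blurring, threshold at the Gaussian-weighted local mean minus a constant, starting with 49- and 9-pixel windows for large and small objects.
3. Adjust the settings to match hand-marked counts, areas and summed Feret diameters. Inspect missed and spurious objects separately.
4. Identify each object by library matching a 20 s spectrum from solid material near its centre, testing extra spots on some.
5. Total the confirmed plastics and their optical areas. If you identify a random n of N objects, multiply by N/n.
6. Divide by volume, then calculate removal as 100 × (1 − outlet/inlet).

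Findings on mapping losses differ among laboratories. Check yours by dividing mapped area by confirmed optical area for each membrane.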